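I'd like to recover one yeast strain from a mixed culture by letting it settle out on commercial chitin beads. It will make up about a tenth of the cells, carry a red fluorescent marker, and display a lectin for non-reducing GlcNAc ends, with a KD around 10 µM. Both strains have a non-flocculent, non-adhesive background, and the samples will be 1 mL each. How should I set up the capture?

Most people would worry about the other strain sticking too, but your non-adhesive background makes that unlikely. What concerns me is that recovery rests on one small feature of a large molecule. If that feature is covered, the molecule behaves as though absent, however much you add.

Biochemists meet this in pull-downs of the protein α2δ1. An antibody against one internal site can miss protein that antibodies against other sites find, possibly because sugars cover that spot.

Your lectin is just as particular. It can use only one end of each long chain, and many ends are probably packed inside crystalline chitin. At 10 µM, a cell needs several within reach to hang on. You could therefore pour off nearly all your red cells and conclude that they had been outgrown.

Even cells with good display can fail to adhere to beads that are merely washed, so partially digest the beads with chitinase to create new ends. Reserve some untreated, and give the rest a mixed endo- and exochitinase, such as a Trichoderma viride preparation. Conditions need working out, but try 0.1–1 mg/mL at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes. Wash thoroughly, since released sugars compete for the lectin. Before attempting a mixture, test each strain alone on treated and untreated beads, and adopt the mildest digestion that leaves the beads intact and clearly favours the red strain.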